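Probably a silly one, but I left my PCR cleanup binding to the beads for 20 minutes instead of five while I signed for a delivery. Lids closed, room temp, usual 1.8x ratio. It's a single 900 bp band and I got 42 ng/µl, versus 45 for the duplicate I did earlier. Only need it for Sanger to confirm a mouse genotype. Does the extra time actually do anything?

No, the extra time does nothing that matters here. Binding is essentially complete within five minutes, and the DNA then sits safely on the beads. The difference between 42 and 45 ng/µl is ordinary pipetting and measurement variation.

Go ahead and send it for Sanger. A 900 bp product typically needs about 20 to 40 ng per reaction, so you have plenty. Just dilute to your facility's requested concentration, since too much template can worsen the read.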